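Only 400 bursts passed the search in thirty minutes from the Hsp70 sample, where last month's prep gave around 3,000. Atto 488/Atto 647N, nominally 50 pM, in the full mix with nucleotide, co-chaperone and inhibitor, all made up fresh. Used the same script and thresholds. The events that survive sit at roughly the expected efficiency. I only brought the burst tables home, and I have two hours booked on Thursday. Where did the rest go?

My best bet is that you have fewer doubly labelled molecules than you think, through adsorption, a dilution error or poorer labelling of this prep. Next come drifted alignment and background from the new mix. Some inhibitors fluoresce enough under 488 nm light to bury dim bursts, so suspect yours if it is new or its dose or lot has changed. Any of these can leave the survivors at roughly the right efficiency.

Tonight, compare your tables with last month's. Look at background rates, if they were saved, and at peak count rates. Normal brightness suggests fewer molecules, while dimmer bursts suggest optics or quenching. Higher background or survivors that are all unusually bright suggest buried bursts, if your search sets its threshold relative to background. A rate that falls over the thirty minutes points to adsorption. If you have unfiltered stoichiometries, check for a larger donor-only fraction.

On Thursday, I would work in this order:

1. Spend 15 minutes on laser power and a familiar dye or DNA standard. If brightness is down, adjust the collar and pinhole.
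2. Take 20 minutes for blanks, adding nucleotide, co-chaperone and inhibitor to buffer in turn. A jump in counts identifies the culprit.
3. Record Hsp70 in plain buffer for ten minutes, then in the full mix. Last month's rate was about 100 bursts a minute, so a loss will be obvious. Run an old aliquot too, if you have one.
4. Use the remaining time for the fix. If bursts are scarce even in buffer, dilute afresh in low-binding tubes with 0.01% Tween 20, use a BSA-coated chamber and try 100 pM. For a fluorescent component, lower its concentration as far as binding allows or use the previous lot.

Beforehand, take an absorbance spectrum of the stock to check concentration and labelling, as missing acceptor means relabelling. Also open both runs' raw traces, since their baselines may settle this before your slot starts. Avoid simply lowering the threshold, which would let noise into the histogram.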